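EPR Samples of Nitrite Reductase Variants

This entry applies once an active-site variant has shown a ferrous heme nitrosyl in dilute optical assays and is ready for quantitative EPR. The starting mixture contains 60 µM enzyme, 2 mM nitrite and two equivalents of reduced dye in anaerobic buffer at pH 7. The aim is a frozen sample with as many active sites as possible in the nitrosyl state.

1. Let reduction proceed for 30 minutes. Variants can react slowly, apparently awaiting proximal ligand loss.
2. Add 30 equivalents of the NO donor DEANO from anaerobic alkaline stock. This is the key step, because free NO opposes dissociation. Otherwise, a leaky nitrosyl drains the dye and occupancy may reach only half or less.
3. Keep the sample capped for 60 minutes before freezing anaerobically, since accumulation continues.
4. Compare its spin count with a sample frozen before step 2, because these amounts and times are provisional. Aim for one spin per site.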